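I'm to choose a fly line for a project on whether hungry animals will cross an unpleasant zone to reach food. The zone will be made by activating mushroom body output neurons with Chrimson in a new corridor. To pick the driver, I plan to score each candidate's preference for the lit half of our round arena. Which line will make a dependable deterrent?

The corridor may deliver different light from the arena. In two output cell types, activation flips between avoidance and attraction with intensity, so my deterrent could become a lure. Other types need checking. I'll screen each candidate at 1, 5, 10, 20 and 50% of maximum, alongside genetic controls at every level, and discount settings that impair walking. Percentages won't transfer across diffusers, so I'll measure irradiance at the flies. I'll choose a line and dose together, match irradiance and timing in the corridor, and confirm avoidance there before adding food.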